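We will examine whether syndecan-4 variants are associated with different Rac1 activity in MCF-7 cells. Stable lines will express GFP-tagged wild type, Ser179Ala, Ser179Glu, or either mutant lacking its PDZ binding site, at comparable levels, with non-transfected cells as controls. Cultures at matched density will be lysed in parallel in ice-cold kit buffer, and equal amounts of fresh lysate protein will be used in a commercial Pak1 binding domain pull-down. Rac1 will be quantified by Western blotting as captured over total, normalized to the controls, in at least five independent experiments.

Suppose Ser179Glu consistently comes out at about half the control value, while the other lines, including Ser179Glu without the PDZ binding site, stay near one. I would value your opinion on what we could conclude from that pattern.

The Pak1 binding domain strongly prefers GTP-bound Rac1 to the GDP-bound form, so captured over total Rac1 measures the relative size of the active pool. Cold, fresh lysates limit GTP hydrolysis during handling, and dividing by total Rac1 accounts for differences in its expression.

Could unequal capture, or inactive Rac1 sticking to the bait, produce your pattern? Either would have to affect Ser179Glu selectively, across five experiments, and stop doing so when only the PDZ binding site is removed. That is implausible with the same parental cells, matched density, equal protein, and parallel processing in the same buffer. A shared capture efficiency cancels on normalization, while shared background binding would tend to shrink a real difference.

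You can therefore conclude that Ser179Glu expression is associated with roughly half the control level of active Rac1, and that this reduction requires the PDZ binding site. Comparable expression argues against a dosage effect, and the near-control values for wild type and Ser179Ala show that expressing GFP-tagged syndecan-4 is not enough to cause it.

Because glutamate mimics a phosphorylated serine, the pattern supports a model in which Ser179 phosphorylation lowers Rac1 activity through a PDZ-dependent interaction, although it does not identify the partner. Report the individual experiments with confidence intervals, including the direct comparison between Ser179Glu and its counterpart lacking the PDZ binding site, since that comparison carries the mechanistic conclusion.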